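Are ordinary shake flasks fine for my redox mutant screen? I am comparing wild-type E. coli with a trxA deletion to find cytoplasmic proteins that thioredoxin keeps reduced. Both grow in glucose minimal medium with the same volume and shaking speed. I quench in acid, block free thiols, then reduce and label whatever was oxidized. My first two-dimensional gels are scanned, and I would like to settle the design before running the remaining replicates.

Yes, keep your flasks. Aeration causes trouble when the deleted enzyme makes disulfides, as DsbA does in the periplasm. Some of its substrates become oxidized anyway when oxygen is abundant, so the mutant resembles the wild type. For that question, you would add cultures in completely filled, closed tubes.

You have deleted a cytoplasmic reductase, whose job is to remove disulfides. Its targets become oxidized during aerobic growth and stay that way longer when thioredoxin is missing. Oxygen therefore supplies the signal you are looking for, and restricting it would probably weaken the difference between your strains.

Carry on with matched shaking, harvest independent cultures at the same density in exponential growth, and quench promptly. For each spot, divide normalized label by normalized protein stain, so that a change in abundance is not mistaken for oxidation. Then look for values that are consistently higher in the mutant. Treat those proteins as candidates and confirm them individually, since deleting thioredoxin can also affect proteins indirectly.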